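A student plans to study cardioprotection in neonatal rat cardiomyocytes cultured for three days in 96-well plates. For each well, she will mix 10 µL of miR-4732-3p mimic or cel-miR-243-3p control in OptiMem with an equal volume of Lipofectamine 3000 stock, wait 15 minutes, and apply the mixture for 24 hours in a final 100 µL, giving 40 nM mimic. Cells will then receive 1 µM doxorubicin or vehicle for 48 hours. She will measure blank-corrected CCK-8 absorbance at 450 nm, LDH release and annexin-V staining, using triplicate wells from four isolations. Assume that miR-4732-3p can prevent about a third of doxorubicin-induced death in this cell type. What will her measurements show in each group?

Let's write down what goes into one well. We have 40 nM mimic, an ordinary dose, and 10 µL of Lipofectamine 3000 stock in 100 µL. A well this size normally receives roughly 0.15 to 0.3 µL, so we are about 30 to 70 times too high.

Could the cells tolerate that? Cationic lipid damages membranes, and primary cardiomyocytes can suffer at a few times the usual dose. Our 4 pmol of RNA will complex very little of the excess. After 24 hours, we should expect most cells to be dead or detached before doxorubicin arrives. The control mimic carries the same lipid, so it shares the damage.

We therefore expect all four groups to look much alike, with CCK-8 near blank and most remaining cells annexin-V positive. LDH will be high in the transfection medium, but may read low at the endpoint if that medium was replaced, because the enzyme has already been discarded. Neither a clear doxorubicin effect nor the real one-third protection will be measurable. She should dilute about 0.15 to 0.3 µL of reagent to 10 µL in OptiMem before mixing, and confirm viability against untransfected wells before adding doxorubicin.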